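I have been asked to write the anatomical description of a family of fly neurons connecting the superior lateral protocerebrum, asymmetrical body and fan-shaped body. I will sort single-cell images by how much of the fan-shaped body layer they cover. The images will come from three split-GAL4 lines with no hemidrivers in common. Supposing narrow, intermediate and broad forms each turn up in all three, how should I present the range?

Cells imaged from one line share any distortion that the line introduces. That matters in the fan-shaped body, where one line at least shows partial arbors, reportedly in types that other lines show at full length. If my narrow forms came from a single line, I would have to call them provisional and look for them elsewhere.

Here, though, every form would recur under three drivers built from different halves. That is already the independent evidence I would go looking for, and a peculiarity of one line could not account for it. Wide variation also fits what has been described for a family linking the asymmetrical body to the fan-shaped body. I see no need to order more stocks or to carry a hypothetical full-width replacement for each narrow cell.

I will measure each arbor's width as a fraction of its layer, plot the distribution with the source line and cell counts marked, and choose images that illustrate the range. I will describe the family as variable in coverage, with the partial forms included as part of its normal anatomy.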